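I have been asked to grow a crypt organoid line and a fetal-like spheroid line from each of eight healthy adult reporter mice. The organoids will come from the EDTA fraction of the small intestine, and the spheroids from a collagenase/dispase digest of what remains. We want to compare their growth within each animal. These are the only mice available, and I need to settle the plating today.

It would be convenient to put both fractions in domes, but only the crypts suit that. Directly embedded wall cells would probably leave me with spheroids from about a third of the mice, and I might blame the animals for my missing pairs. Those cells need to attach on top of gel before I bury them. Putting a gel layer under a cell-and-gel mixture would not achieve that.

So I will set 150–200 µL Matrigel in each well of a 24-well plate beforehand. The washed pellet goes into liquid EGF/Noggin/R-spondin (ENR) medium, about 250 µL per well, and sits on that bed for a full hour in the 37°C incubator. Then I will ease off the medium, add 100–150 µL Matrigel, and let it solidify before giving 500 µL ENR with 10 µM Y-27632. At 48 hours I will move to basal medium, and later passages can use ordinary domes.

Only one laboratory has shown this benefit, so I will split my first digests between both formats. If a mouse fails, I will examine attachment first.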